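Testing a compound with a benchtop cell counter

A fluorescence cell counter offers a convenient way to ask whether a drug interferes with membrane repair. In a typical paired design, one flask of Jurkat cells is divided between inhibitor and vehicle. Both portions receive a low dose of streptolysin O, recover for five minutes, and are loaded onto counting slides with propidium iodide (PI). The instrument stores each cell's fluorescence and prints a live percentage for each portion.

Begin by moving the fluorescence cutoff to the upper edge of the unwounded population. Use the 99th percentile of toxin-free cells, disregarding dead ones, check it for both inhibitor and vehicle, and leave it there. A viability cutoff separates dim cells from bright ones, so a cell that still leaks slightly passes as live. An entire population can drift upward without changing the printout.

Next, make the challenge harder, since slow repair may finish within five minutes of a light injury. Let toxin bind during five minutes on ice, at several concentrations spanning 50–300 ng/ml. Give one set of tubes one to two minutes at 37 °C with calcium, and another five minutes. Cool them before staining for a fixed time.

If P percent exceed the cutoff with toxin and P₀ without, the percentage incompletely resealed is 100 × (P − P₀)/(100 − P₀). Plot this against dose, and confirm comparable injury without calcium.

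Not every laboratory finds hidden partial defects. Check your own system by superimposing the intensity distributions and looking for displaced dim peaks or intermediate cells.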